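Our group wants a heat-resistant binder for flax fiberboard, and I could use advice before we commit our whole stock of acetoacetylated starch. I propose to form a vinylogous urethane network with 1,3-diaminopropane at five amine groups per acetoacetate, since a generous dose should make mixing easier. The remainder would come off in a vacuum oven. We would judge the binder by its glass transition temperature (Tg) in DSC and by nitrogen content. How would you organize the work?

Five amine groups per acetoacetate is a large excess of this particular diamine. In acetoacetylated branched polyglycerol, 1,3-diaminopropane at 2.4 or more lowers Tg even after vacuum stripping. Nitrogen stays near one per acetoacetate during the fall, so that measurement cannot certify crosslinking. Starch is untested, and you should not assume the excess is harmless there.

Before committing your stock, make two small films, one at 1.2 amine groups (0.6 diamine molecules) per acetoacetate and one at five. Cure and strip them identically. Compare Tg on the second DSC heating at 10 °C/min, and compare infrared spectra. The enamine bands lie near 1649 and 1597 cm⁻¹, while growth at 1739 and 1238 cm⁻¹ is the warning sign.

My usual choice would be 2,2′-(ethylenedioxy)bis(ethylamine) or Jeffamine D230 at 1.2. In polyglycerol they tolerate excess, but give a Tg roughly 50 to 70 °C below diaminopropane's best, which counts against them for a heat-resistant board.

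Plan on 1,3-diaminopropane at 1.2. If the high-feed film shows a lower Tg or the warning bands, as polyglycerol would lead you to expect, drop the generous dose and make the whole batch at 1.2.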